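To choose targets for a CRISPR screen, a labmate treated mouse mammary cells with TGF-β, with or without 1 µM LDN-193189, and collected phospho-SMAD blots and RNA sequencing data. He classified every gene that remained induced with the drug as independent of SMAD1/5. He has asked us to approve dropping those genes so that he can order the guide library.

Hold the order, because he may be discarding real targets. Although this dose silences BMP signaling, some TGF-β-driven SMAD1/5 phosphorylation survives it, possibly because blocked ACVR1 still delivers SMAD1/5 to TGFBR1. He should repeat the treatment with 1 µM LDN-193189 plus 0.125–0.25 µM SB-431542. Using blots at the peak, roughly an hour after stimulation, he should select the lowest addition that brings phospho-SMAD1/5 down to unstimulated levels while keeping phospho-SMAD2 nearly unchanged. He can then reclassify the genes using RNA from that condition.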